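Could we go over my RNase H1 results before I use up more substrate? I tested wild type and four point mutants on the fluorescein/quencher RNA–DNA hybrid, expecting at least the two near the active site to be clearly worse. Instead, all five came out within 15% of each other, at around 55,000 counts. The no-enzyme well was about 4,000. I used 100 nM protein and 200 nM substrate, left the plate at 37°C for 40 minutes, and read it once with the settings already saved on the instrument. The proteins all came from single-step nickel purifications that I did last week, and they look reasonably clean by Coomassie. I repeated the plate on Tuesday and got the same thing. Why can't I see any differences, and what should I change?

Most likely, all five reactions ran to completion before you read the plate. With 100 nM enzyme and 200 nM substrate, each enzyme needs only two turnovers in 40 minutes, so even a badly impaired mutant could reach the same plateau.

Two other causes are worth checking. The saved gain may put 55,000 counts near the detector's limit. Single-step nickel preps can also carry E. coli nucleases that Coomassie won't reveal.

I'd work in this order to save substrate:

1. Check the gain on one fully digested well. Lower it until that well reads about 70% of the detector's maximum or less, and confirm that a twofold dilution halves the signal above a buffer blank.
2. Titrate wild type alone at 10, 1, 0.1 and 0.01 nM with 200 nM substrate, plus a no-enzyme well. Dilute the enzyme in buffer containing 0.1 mg/mL nuclease-free BSA to limit losses to plastic.
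3. Prewarm the plate, start the reactions with magnesium, and read every 20 to 30 seconds for 30 minutes. This uses no more substrate per well than an endpoint. Choose a concentration that takes about five minutes to cleave 10% of the substrate.
4. Run the mutants at that concentration and compare initial slopes, subtracting the blank and dividing by enzyme concentration. Raise slow mutants 10- or 100-fold as needed, then repeat in triplicate. Doubling the enzyme should double the slope.
5. If the suspect mutants still look active, test a catalytically dead variant or an empty-vector prep, purified identically and used at a matching dilution. Appreciable activity there means contamination, so add a heparin or ion-exchange step. Use fresh nickel resin for each variant, since wild-type carryover can also mask a defect.

If the rates still match and the controls are clean, try 20 to 50 nM substrate, because saturation can hide weaker binding. If they match there too, those substitutions probably have little effect on this substrate.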